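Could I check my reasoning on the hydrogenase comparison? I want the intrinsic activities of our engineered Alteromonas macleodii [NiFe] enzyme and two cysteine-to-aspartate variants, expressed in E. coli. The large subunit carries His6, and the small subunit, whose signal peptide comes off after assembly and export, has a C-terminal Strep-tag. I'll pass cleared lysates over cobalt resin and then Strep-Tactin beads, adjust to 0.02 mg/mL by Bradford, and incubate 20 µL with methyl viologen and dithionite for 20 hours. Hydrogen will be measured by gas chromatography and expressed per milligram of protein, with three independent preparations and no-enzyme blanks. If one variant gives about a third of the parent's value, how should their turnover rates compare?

Activity per milligram reflects turnover only if similar fractions of each preparation are active. Your two tags select for associated subunits, but the C-terminal Strep-tag is present before and after processing, so immature complexes can copurify, and Bradford counts them too. Would the variants differ there? Quite plausibly, since replacing cysteines can disrupt iron-sulfur cluster assembly and hence maturation. A third as much mature enzyme, working normally, would give exactly your result, and replicates would simply reproduce it. I'd blot for the Strep-tag and normalize to the cleaved band as a proxy for mature enzyme. Until then, you have threefold lower activity per milligram, but the turnover rates could be equal.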